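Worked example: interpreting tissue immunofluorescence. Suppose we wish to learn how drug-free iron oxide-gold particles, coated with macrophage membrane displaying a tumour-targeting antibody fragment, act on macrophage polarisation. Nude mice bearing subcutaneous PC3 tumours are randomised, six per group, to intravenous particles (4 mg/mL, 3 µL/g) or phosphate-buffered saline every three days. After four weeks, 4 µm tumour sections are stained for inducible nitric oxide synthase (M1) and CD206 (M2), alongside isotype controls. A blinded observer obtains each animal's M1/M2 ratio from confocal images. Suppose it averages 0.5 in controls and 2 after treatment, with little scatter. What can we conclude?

Let's start with what we have measured. The balance of iNOS to CD206 staining has moved from 1:2 to 2:1, a fourfold change. The isotype controls address nonspecific antibody binding, and the saline group shows us where the balance sits in untreated tumours at the same time point.

Could we get that by killing M2 cells? If M1 numbers stayed constant, we would need to lose three quarters of the M2 population and keep it down despite continuing monocyte recruitment. Our dose is 12 mg/kg, only a small share of which will reach the tumour, and the particles carry no drug. Macrophages generally tolerate iron oxide and gold at such exposures, while iron loading is known to encourage inflammatory activation. Selective killing on that scale is therefore an unlikely explanation. We can also look at the two counts separately in our existing images, since killing alone would lower CD206 without raising the number of iNOS-positive cells.

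We should also ask whether the stained cells are macrophages, because other cells can express either marker. Macrophages are usually a major source of both in these xenografts, and nude mice retain them despite lacking mature T cells. Other cells would have to supply much of the change to overturn our reading. That is less likely than a macrophage response to particles they readily engulf, and an F4/80 co-stain would confirm the assignment.

So we conclude that the particles shift the tumour macrophage population towards an M1-like profile, with about a fourfold rise in the marker ratio, even without a drug payload. This is a statement about the population and the whole formulation. It leaves open how much comes from resident cells switching versus new recruits, and which component of the particle is responsible.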